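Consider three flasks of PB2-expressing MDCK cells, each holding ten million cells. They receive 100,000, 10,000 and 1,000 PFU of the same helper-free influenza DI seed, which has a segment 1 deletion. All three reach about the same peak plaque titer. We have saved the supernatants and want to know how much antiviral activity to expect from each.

Let T be the plaque titer and f the fraction of those particles carrying the DI segment. Since the cells supply PB2, T should include carriers and noncarriers, but only fT can interfere.

Under Poisson infection at multiplicity m, a cell infected by a noncarrier also receives a carrier with probability 1 − exp(−mf). This is nearly zero for small m, so noncarriers reproduce uncorrected. If each sparse round omits the segment from a fraction e of carriers' progeny, and growth is otherwise equal, n rounds leave f ≈ f₀(1 − e)ⁿ. Smaller inocula need more rounds, lowering f while T stays normal.

Essential segments track all particles, so estimate relative f from replicate RT-qPCR of the supernatants:

R = DI junction copies / mean(segment 5 copies, segment 8 copies).

Falling R with agreeing references suggests loss. This model is inferred rather than directly observed, and R does not fix potency, which can differ over tenfold. Rank the flasks by interference in non-complementing cells at challenge multiplicity 0.01, plaquing the output on such cells, with R and T as support.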